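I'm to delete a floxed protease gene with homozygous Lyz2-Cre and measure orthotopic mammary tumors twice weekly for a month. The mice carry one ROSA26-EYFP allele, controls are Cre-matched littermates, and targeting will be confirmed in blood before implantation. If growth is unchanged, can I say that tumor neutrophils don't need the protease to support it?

That would mean trusting an intervention to reach cells where I haven't looked. Any that escape can keep doing the job. Antibodies can remove nearly all of a mouse's neutrophils yet barely slow an implant's oxidative breakdown, possibly because the remainder suffices. My escapers would be neutrophils still making protease, and I'd wrongly dismiss the gene.

Blood can't reassure me. For unknown reasons, labeling of 60–80% in healthy blood can become about 20% in mammary tumor neutrophils, despite homozygous Cre. Reports are mixed, so I'll measure it at endpoint, gating by surface markers against a Cre-negative tumor. Dark cells might still have recombined, and loci differ, so I'll sort EYFP-positive and EYFP-negative neutrophils and test the protease allele in both. Unless deletion is nearly complete, I'll write "role unresolved".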